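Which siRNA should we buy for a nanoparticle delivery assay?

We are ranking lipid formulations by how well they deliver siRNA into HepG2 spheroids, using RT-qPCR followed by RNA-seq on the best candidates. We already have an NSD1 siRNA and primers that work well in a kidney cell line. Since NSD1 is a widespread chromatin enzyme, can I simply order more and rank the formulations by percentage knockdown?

You will probably need another target. NSD1 mRNA is scarcely present in HepG2, at roughly 1% of TBP or less. Even excellent delivery would give you ratios of background signals, and sequencing would mostly capture off-target responses and noise.

Before ordering or assigning libraries, assay your untreated spheroids for NSD1 and TBP beside the kidney cells, including reactions without reverse transcriptase. Read the raw Ct values. If NSD1 is near background, choose a nonessential gene that is readily measurable in your spheroids. Published HepG2 phenotypes cannot substitute for testing your stock.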